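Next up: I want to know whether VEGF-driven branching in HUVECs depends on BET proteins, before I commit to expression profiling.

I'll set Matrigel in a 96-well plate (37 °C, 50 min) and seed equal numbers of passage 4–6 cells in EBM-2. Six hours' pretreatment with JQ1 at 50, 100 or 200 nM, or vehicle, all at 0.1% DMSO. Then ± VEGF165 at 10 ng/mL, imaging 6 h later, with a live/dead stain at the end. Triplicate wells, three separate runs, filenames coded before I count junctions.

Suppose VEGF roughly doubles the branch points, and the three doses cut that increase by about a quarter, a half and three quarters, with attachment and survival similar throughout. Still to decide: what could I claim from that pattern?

The attribution rests on how selective JQ1 is at these doses. It binds BET bromodomains with affinities of roughly 50–200 nM, so a graded response with half inhibition near 100 nM falls where target engagement is expected. An unrelated target would have to be about equally sensitive and also control branching. That is a reasonable worry at many micromolar, but unlikely here. Matched DMSO and similar attachment and survival also make solvent effects and cell loss poor explanations.

A second possibility is that JQ1 reduces network formation generally. HUVECs begin organising on Matrigel within hours, so the drug could affect that process during pretreatment. The wells without VEGF measure this directly, and the VEGF increment should be calculated against the matching JQ1 dose. If basal branching falls proportionally, the requirement is shared by basal and stimulated branching; if it holds, the effect is preferential for the VEGF response. The doubling shows that matrix growth factors have not saturated the assay, and twelve hours of exposure is ample for a transcriptional effect.

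The pattern would support the claim that JQ1 inhibits VEGF-induced HUVEC branching dose-dependently, with half inhibition at roughly 100 nM and no detectable toxicity, indicating that the response depends substantially on BET bromodomain function. It would not identify which of BRD2, BRD3 or BRD4 matters, or establish an effect on angiogenesis in vivo. That is enough to proceed to profiling at 100–200 nM, with and without VEGF. Inactive (−)-JQ1 or a chemically distinct BET inhibitor would be useful confirmation alongside it.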